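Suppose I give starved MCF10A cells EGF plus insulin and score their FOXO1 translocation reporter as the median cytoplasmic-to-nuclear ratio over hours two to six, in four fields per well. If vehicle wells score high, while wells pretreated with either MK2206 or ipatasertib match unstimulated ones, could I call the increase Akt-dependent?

Attributing a downstream change to one kinase is risky while other inputs can also produce it. With this reporter and stimulus, that happens for about the first hour, when other kinases probably add to export and make Akt's share look too large.

To distort a score, though, those early frames have to be in it, and yours begins at two hours. By then the reporter is Akt-specific in these cells. Your supposed result would also show that two distinct Akt inhibitors each remove the whole increase, leaving no resistant portion to explain.

So yes. Keep the analysis as planned, and report an Akt-dependent increase over hours two to six.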